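Replacing thymine with uracil is meant to test whether a protein recognises a single methyl group on DNA. Sometimes binding barely weakens although the group is important, probably because the complex shifts shape and recovers energy elsewhere. Comparing cytosine with methylcytosine at that position can uncover the contribution.

What carries over to other experiments is that we measure the cost of a loss only after any compensation has occurred.

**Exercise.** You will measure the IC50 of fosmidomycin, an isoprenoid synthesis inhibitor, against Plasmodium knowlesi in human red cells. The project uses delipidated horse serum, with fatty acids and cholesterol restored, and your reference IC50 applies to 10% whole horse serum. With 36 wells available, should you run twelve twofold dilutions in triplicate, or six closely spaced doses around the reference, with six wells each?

**Solution.** The narrow design assumes that inhibiting synthesis costs the same in both media. But the reference value may resemble the affinity for uracil DNA, with compensation already built in. Here that would come from imported lipids, so the cases share a logic and no mechanism. If extraction removes this support, all six doses could lie above the new IC50.

Choose the wide series. In P. falciparum, a mere 10% human plasma blunts fosmidomycin through lipid salvage, probably of geranylgeraniol, and delipidation brings the IC50 down about threefold. Another species in another serum may differ, so centre provisionally on one third of the reference and check for both plateaus. Follow up with whole and delipidated portions of one serum lot side by side, including 5 µM geranylgeraniol in an extra arm, which should protect if salvage occurs. Do not treat delipidated or lipid-rich albumin medium as a salvage-free standard.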